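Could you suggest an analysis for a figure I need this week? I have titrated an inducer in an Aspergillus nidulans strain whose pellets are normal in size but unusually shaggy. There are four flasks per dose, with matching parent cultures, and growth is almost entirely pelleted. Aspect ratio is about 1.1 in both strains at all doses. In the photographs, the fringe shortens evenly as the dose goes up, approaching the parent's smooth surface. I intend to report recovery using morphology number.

Morphology number will serve you well. It varies roughly as (solidity/aspect ratio)^1.5 and can conceal rescue when patchy regrowth pulls solidity down just as pellets lose their elongation. Yours are equally round throughout, and your photographs show that smoothing is the recovery, so there are no opposing changes.

Take one mean score per flask and plot these against dose for both strains. At each dose, give the difference from the parent with an interval based on the flasks. Rank by that difference, calling indistinguishable doses tied.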